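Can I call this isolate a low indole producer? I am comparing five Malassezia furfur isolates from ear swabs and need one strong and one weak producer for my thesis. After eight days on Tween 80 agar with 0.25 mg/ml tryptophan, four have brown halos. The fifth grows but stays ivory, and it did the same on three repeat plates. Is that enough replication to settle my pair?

Best answer: Change the medium before deciding, because repeats on that agar would reproduce the same bias. At up to 0.5 mg/ml tryptophan, it can make a capable strain look weak. Pigment is favoured by a separate carbon source and by sulfate or sulfide, as well as by tryptophan being the nitrogen source. Your agar has no added sulfur, although that explanation is unproven.

Replate all five on mDixon made without peptone or ammonium, using 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C. Compare colonies and halos with tryptophan-free and uninoculated plates on days 4 and 8, and rank before the colour saturates.

If your ivory isolate is still pale, give it about ten days on a glucose, salts and lipid medium containing MgSO4. Browning on either base disqualifies it as a general low producer. Otherwise, check that it grows comparably in broth, divide blank-corrected supernatant OD400 by culture OD600, and confirm by LC-MS with and without tryptophan. Nobody knows how often the original plate misleads, so check your own isolate.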